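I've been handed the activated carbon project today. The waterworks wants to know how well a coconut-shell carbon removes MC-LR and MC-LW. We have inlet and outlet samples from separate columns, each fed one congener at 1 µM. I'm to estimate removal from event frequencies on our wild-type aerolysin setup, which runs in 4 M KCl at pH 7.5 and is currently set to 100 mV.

Ordinarily I would salt the samples, run them neat and compare counts, but the inlet would probably jam the pore. Aerolysin is quick to capture microcystins and slow to let go. In excess they make two-level blockades that often stay put, so a concentrated inlet could give fewer events than a cleaner outlet.

Dilution therefore comes first. I need twentyfold for MC-LR, giving 50 nM, and at least fortyfold for MC-LW, giving 25 nM or below. I'll start the outlets equally dilute in case the carbon is exhausted. Everything gets filtered at 0.2 µm and brought to 4 M KCl. Because MC-LW lingers at 100 mV, I'll use 160 mV for the whole job.

If counts are low, I'll read the trace before deciding anything. Steps or sticking mean further dilution and a voltage check. A clean, mostly open trace means a longer run.

I'll fit exponentials to the waiting times, convert frequencies using blanks and matched calibrations for each congener, and multiply by the dilution factors. Percentage removal is 100 × (1 − outlet/inlet). Validation in real water is thin, so I'll send a few splits for LC–MS/MS.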